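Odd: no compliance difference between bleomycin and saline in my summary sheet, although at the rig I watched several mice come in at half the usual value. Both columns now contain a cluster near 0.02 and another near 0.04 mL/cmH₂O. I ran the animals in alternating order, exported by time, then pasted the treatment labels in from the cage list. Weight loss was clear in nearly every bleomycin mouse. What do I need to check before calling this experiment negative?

Check the labels first, because they're very likely mismatched. Your export alternates treatments while the cage list probably groups them, so pasting one beside the other would put both clusters in both columns. Values near 0.02 fit bleomycin injury, and 0.04 fits healthy lungs.

Re-export the raw data, identify each mouse from its subject ID or by matching timestamps to your run notes, and join treatments by ID. Never assign treatment from the compliance value itself, and leave out any mouse you can't trace.

If the groups remain mixed, compare individual weight curves and histology or hydroxyproline for missed doses, and inspect the traces of low controls for a deep or blocked cannula. Check any other readouts labeled from that cage list, too.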